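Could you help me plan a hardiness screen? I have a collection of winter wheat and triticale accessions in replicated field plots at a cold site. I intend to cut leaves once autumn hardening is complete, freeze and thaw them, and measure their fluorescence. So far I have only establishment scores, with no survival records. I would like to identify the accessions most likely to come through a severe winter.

Change your collection date first. Autumn leaves look ideal but predict survival poorly. Let the plants endure weeks of frost, then gather about ten uninjured leaves per accession across replicates in late winter, before regrowth.

Freeze them with ice in darkness, ramping at 1.5 °C per hour from 0 to −18 °C and, four hours later, back to 2 °C. Dark-adapt for half an hour at room temperature. Use a saturating pulse to obtain Fo, F300 (300 µs), FJ (2 ms) and Fm.

Compute φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Hardier accessions score higher on these indicators:

- Trapping is φPo × Fo.
- Electron transport is φPo(1 − VJ)Fo.
- Reaction-center densities are φPo(VJ/Mo)Fo and φPo(VJ/Mo)Fm.

You can screen the run without survival records. Within each species and date, correlate accession means of each indicator with dissipation, Fo(1 − φPo). Unless all four correlations are negative, sample again later. This rule is provisional, so verify important selections by freezing and regrowing whole plants.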